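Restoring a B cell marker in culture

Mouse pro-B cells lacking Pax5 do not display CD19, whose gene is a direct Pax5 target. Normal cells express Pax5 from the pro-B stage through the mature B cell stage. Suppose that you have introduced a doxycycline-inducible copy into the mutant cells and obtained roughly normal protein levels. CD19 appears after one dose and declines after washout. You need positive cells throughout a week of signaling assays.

Keep doxycycline in the medium, replenishing it every two days. Check CD19 and viability by flow cytometry against uninduced cells before each assay.

Repeated induction can abolish a response when the factor normally appears briefly to specify a fate and then subsides. Etv2 in zebrafish muscle behaves this way, activating a vascular reporter after one heat shock but leaving essentially no ectopic signal after four. Pax5, however, normally stays on to maintain B cell identity. Supplying it continuously restores its natural pattern, so ordinary maintenance dosing is appropriate.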